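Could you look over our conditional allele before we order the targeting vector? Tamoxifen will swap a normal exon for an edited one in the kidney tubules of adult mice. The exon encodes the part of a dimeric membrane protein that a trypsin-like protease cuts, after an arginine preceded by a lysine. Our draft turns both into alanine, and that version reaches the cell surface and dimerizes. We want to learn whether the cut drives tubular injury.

Keep the lysine and change just the arginine to glutamine. The second substitution may buy little resistance, and it risks turning your switch into an inducible knockout. Surface delivery and dimerization cannot rule that out. Revisit the lysine only if diseased kidneys still show substantial cutting.

Induce otherwise healthy homozygotes alongside wild-type controls and matched deletions of the substrate and the protease. Compare survival, histology and tubular function. Resemblance to substrate deletion disqualifies the allele, while resemblance to protease deletion suggests that cleavage is normally required. The precedent is only one protein, so these comparisons are essential.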